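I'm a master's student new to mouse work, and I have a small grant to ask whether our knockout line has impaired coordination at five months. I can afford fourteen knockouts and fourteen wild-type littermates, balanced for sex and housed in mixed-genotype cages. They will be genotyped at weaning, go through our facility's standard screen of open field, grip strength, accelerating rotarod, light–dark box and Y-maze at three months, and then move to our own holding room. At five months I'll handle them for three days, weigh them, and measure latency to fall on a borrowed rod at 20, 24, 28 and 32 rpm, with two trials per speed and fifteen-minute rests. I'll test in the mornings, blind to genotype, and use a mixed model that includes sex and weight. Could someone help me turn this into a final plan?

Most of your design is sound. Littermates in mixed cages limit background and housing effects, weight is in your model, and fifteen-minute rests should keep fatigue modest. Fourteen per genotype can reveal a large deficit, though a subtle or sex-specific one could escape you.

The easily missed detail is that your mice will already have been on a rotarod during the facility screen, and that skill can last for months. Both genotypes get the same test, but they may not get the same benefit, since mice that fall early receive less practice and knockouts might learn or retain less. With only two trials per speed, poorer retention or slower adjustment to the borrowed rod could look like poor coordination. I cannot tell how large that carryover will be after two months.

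Could the carryover also run the other way? Latency reflects learned skill as well as coordination, so knockouts that are clumsy but able to learn might catch up with controls that have less to gain. Equal scores would then conceal the deficit you are looking for. Neither the gap nor the switch to fixed speeds guarantees that the skill is lost, and further training could increase the masking. Since the screen has not happened yet, the simplest answer is to remove that exposure.

Ask the facility to omit the rotarod for all twenty-eight mice, so that your five-month test is their first time on a rod. Keep your handling, speeds, rests and blinding, and include mouse as a random effect. Examine the results trial by trial before pooling, because a gap may close within the session. Shorter knockout latencies from the outset would support impaired motor performance. Similar latencies, provided controls stay on long enough to compare, would argue against a large deficit on this task.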